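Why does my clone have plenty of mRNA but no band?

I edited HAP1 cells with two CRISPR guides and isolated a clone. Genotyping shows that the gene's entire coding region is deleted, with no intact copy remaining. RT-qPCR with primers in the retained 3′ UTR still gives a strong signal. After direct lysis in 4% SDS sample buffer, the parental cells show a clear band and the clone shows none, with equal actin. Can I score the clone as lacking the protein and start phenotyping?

This pattern arises when a promoter keeps transcribing what remains of an edited gene, so UTR primers still find RNA. Abundant message with a blank lane can also reflect incomplete recovery in SDS, and comparing lysis with and without 300 mM NaCl is worthwhile when the message could encode the protein. Your clone has no coding region left, so there is no protein for salt to recover. Keep your usual buffer, present the genotyping alongside the blot, score the clone as a knockout, and begin phenotyping.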